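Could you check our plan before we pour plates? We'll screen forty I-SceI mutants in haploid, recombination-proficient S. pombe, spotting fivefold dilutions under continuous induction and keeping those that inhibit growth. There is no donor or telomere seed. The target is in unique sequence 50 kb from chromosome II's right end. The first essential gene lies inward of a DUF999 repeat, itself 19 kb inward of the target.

What concerns me is that a mutant must both do its job and set off a further outcome to be noticed. Any screen built that way loses candidates for which the second part fails. Phage workers meet this when a virus multiplies in a bacterium but cannot spread through agar well enough to make a plaque, so a true host is rejected.

Your equivalent of spreading is a break that stays unhealed, and you would probably throw away every active mutant. Expect close to full viability at this site. The terminal fragment is expendable, and degradation continues to the DUF999 repeat, which recombines with another copy to restore an end. Unique sequence at the cut doesn't prevent this, and continued induction has no target left to attack.

Move the target to an internal site such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Pilot active and inactive enzymes, confirming early cutting by quantitative PCR and killing by plating. Then rank mutants by induced over uninduced colony counts, normalised to a no-site control.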